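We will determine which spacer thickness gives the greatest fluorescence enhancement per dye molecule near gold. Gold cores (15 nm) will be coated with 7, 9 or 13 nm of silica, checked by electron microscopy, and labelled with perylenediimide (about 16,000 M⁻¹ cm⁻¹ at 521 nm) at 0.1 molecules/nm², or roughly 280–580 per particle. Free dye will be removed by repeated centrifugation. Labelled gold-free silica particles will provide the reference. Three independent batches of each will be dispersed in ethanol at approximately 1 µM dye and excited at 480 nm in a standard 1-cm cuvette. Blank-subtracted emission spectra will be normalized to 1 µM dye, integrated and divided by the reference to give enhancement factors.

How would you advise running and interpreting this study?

Let's start with what the detector sees: emission from the middle of the cuvette, after light has crossed about half a centimetre of dispersion going in and again coming out. Gold absorbs at both 480 nm and the dye's emission wavelengths, whereas our reference barely absorbs.

How much gold is there? At 1 µM dye and 280–580 dyes per particle, we have about 3.6 to 1.7 nM particles. Taking roughly 4 × 10⁸ M⁻¹ cm⁻¹ for 15 nm gold, peak absorbance is about 1.4 for the thinnest shell and 0.7 for the thickest. Allowing for lower absorbance away from the peak, the transmitted fraction, 10^(−(Aex + Aem)/2), is roughly 0.15 and 0.4.

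So suppose gold had no near-field effect at all. We would still report strong quenching that eases with thickness, with 13 nm winning by two- to threefold, simply because that sample contains less gold. That could easily outweigh the modest enhancement such small cores can offer. Blank subtraction cannot restore lost light, and all three batches would agree.

We also need the right denominator. The dye contributes only about 0.016 absorbance, right under the plasmon peak, so subtracting gold spectra will not count it reliably. We should use the dye added minus that recovered in all washes, or dissolve an aliquot and assay the released dye against matched standards.

As written, the study will understate enhancement and favour the thickest shell. We should dilute about 30- to 50-fold, until absorbance is below roughly 0.05 at excitation and emission; 20–30 nM perylenediimide is readily measurable. We then correct residual attenuation wavelength by wavelength before integrating, and confirm that signal per dye stays constant on further dilution. Reference particles mixed with unlabelled coated gold at matching absorbance should give a corrected factor of one. Only then should we rank the spacers, accepting that the best may merely quench least.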